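An enzymologist naturally assumes that pectins sold by degree of methylation will reveal an enzyme's preference for methylation. Yet the products vary in length too, and short chains tend to go with faster cleavage. The link is only correlational, but it justifies comparing pectins of similar size.

Binding assays that detect a fluorescent probe's slowed tumbling have a related weakness. Nucleic acids in cell extracts raise the reading with no target present, probably through viscosity, and must be digested away. In each case, an unintended property contributes to the measurement.

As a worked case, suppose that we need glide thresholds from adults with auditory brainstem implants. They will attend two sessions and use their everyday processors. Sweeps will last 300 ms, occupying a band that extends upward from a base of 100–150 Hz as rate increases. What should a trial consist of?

Pitch height accompanies steepness as length accompanies methylation, and like nucleic acid it can imitate the signal. Cochlear implant users labelling single sweeps lean towards "up" for high ones despite roving. Brainstem implant users may too, producing a false deficit for steep falls. Height cannot be digested away, so it must be matched.

Use an odd-one-out trial comprising a reference, a copy and a reversal, all sharing one range, with the last two shuffled and 300-ms gaps. Check each direction's accuracy against base frequency, where both plots should be nearly flat. Find suitable rates by piloting. The settings for children with cochlear implants offer only a starting point: rates bracketing 2.5 octaves/s, a wide lapse prior of 0 ± 30%, and threshold at d′ = 0.77.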